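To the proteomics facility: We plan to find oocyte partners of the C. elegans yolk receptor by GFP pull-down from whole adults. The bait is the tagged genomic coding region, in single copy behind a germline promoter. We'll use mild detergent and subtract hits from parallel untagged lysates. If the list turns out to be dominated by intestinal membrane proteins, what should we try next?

Most people would blame sticky beads, but your untagged subtraction already addresses those.

We'd look at the assumption that the bait marks a single cell type. A label that is selective in one context can turn up in additional cells in another, and their properties get assigned to the intended ones. In reprogrammed rat fat cells, for instance, a standard marker of myelin-forming cells appears without full conversion, exaggerating success.

Your promoter's new context includes the receptor's introns. If they put bait in another tissue, you would list that tissue's proteins as oocyte partners, and harsher washes could cost you the real ones.

Germline-promoter constructs encoding this oocyte receptor can be expressed in the intestine even at single copy, possibly because the introns contain GATA-factor sites. Review the whole construct, then image intact worms beside age-matched untagged ones at identical settings. Don't call gut signal autofluorescence until you've subtracted the control mean and compared what remains with the control spread. If there's an excess, look for transgene RNA in the intestine. Should you find it, try cDNA with synthetic introns, and verify its pattern before sending lysate.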